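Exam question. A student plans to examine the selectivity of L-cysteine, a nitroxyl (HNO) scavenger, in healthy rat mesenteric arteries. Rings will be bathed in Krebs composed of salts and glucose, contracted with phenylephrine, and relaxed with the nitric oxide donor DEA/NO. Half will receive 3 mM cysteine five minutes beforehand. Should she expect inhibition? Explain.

Model answer. Scavenging experiments can go wrong when the bath transforms the target before it is captured. With no chelator present, cysteine can fail to inhibit an HNO donor in these vessels, probably because copper oxidises HNO to nitric oxide. EDTA restores that inhibition.

For this to hide an effect, however, there must be HNO to lose. DEA/NO releases nitric oxide directly, and cysteine does not block relaxation to nitric oxide. There is thus no HNO-dependent response for the buffer to conceal.

She should expect neither a rightward shift nor a reduced maximum. She can run the paired curves as planned, and report an absence of inhibition as the normal behaviour of a nitric oxide donor.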